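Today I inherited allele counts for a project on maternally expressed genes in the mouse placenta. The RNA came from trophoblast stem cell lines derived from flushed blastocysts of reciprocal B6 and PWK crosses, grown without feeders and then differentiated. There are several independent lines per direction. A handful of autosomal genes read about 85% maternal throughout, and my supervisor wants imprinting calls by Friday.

These reads come from descendants of embryos collected before implantation, so every cell is fetal in genotype. In dissected placenta I would worry about adhering maternal interface cells, whose specialized transcripts are too dilute in bulk decidua to be subtracted properly. These cultures never had such neighbors, and there is nothing to subtract. I'll take the B6 share when maternally inherited minus its share when paternally inherited, and call significant, replicated absolute biases of at least 0.4. Genes at 85% score 0.7, so those that pass testing count as imprinted in cultured trophoblast.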